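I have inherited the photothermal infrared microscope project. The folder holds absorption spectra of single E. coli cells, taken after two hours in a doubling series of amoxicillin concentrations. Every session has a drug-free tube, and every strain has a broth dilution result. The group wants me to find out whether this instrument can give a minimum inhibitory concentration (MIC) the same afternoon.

Ordinarily I would average each tube and fit a linear discriminant, but that could erase the response. Around the MIC, some susceptible cells show more nucleic acid and less protein, some show the reverse, and some look untouched. Infrared senses those constituents too. If 30% moved each way by equal amounts, most cells would have responded and my average would be flat. Nor would a linear rule on single cells help much, since the unaffected ones lie between the responders.

I will therefore baseline-correct and normalise, then subtract the mean control spectrum for that strain and session from every cell, including controls. Using susceptible strains, I will label drug-free cells "no effect" and cells at inhibitory doses "effect". A support vector machine with a radial kernel can enclose the central group, and I will tune its width and cost inside training folds. Each new cell gets one vote, and the dose where "effect" takes the majority estimates the MIC.

The supporting evidence is narrow and comes from Raman, so I must compare this with averaging on withheld sessions, using broth dilution as the reference.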